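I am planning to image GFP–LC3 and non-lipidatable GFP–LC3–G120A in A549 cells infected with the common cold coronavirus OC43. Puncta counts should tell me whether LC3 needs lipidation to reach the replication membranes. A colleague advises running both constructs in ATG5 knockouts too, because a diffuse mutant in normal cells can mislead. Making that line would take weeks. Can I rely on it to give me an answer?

Yes, it directly tests whether LC3 can be recruited in cells unable to lipidate it. In HeLa cells carrying poliovirus, dengue or Zika, it reveals puncta of both reporters even though G120A forms very few in wild-type cells. That discrepancy is not established for OC43 or A549, so start with a quicker check.

Extract infected and mock-infected wild-type cells with saponin. Blot what remains for endogenous LC3 and a membrane loading control such as calnexin. If infection raises retained LC3-I, the unlipidated form, distrust a diffuse mutant and make the knockout. If only LC3-II rises, you can report consistency with lipidation dependence, but you will still need the knockout to call it a requirement.

Once you have the line, proceed as follows.

1. Verify that it produces no LC3-II, even with 50 μM chloroquine.
2. Introduce each construct separately into knockout and parental A549 cells, matching expression.
3. Divide each of the four cultures among mock infection, OC43 infection and two hours of starvation. Only parental cells with normal GFP–LC3 should gain puncta on starving.
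4. Score puncta per cell, and take away the mock value for that same line and construct.
5. Stain for a replication-membrane protein and for p62. The latter builds up without ATG5 and binds G120A, so some spots could be aggregates.

If the replication membranes still form in the knockout and only normal GFP–LC3 in parental cells responds, report support for a lipidation requirement. If both constructs reach those membranes in the knockout, report that lipidation is dispensable there, and use any rise in retained LC3-I to support the same conclusion for normal A549 cells.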